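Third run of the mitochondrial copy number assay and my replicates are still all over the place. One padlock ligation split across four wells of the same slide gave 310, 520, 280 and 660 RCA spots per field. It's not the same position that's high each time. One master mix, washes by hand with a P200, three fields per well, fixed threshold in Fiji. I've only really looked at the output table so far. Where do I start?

Start with the images, overlaying the counted spots for the 280 and 660 wells. The shared ligation puts the variation on the slide or in the analysis.

If the wells look alike but the masks differ, your fixed threshold is probably responding to background or focus. Subtract background and use Find Maxima, checking against a hand count.

If spots are patchy, or fields within a well disagree, three fields are too few. Take ten or more at preset positions away from the edges.

Bare streaks or tide marks suggest tip contact or drying. Wash one well at a time, pipetting against the wall and refilling immediately. If whole wells differ evenly, check for gasket leaks.

Faint, irregular spots with several peaks get missed or counted twice. If you see these on streptavidin-coated glass, include 15% PEG 4000 during amplification to make them bright and round.

A nuclear reference padlock in a second colour would help cancel remaining well differences.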